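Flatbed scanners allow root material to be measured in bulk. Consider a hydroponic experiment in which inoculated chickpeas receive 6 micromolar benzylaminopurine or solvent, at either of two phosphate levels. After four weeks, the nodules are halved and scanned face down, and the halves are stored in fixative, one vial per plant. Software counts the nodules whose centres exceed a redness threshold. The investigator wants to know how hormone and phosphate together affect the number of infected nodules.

The red objects in such scans can arise in two ways. Rhizobia produce infected nodules, while cytokinin can produce chickpea pseudonodules that turn pink at maturity without any rhizobia. The scanner counts both, inflating the hormone groups. Adding anatomical filters does not settle the matter, since both can have peripheral vasculature and shape is only suggestive.

Infection must therefore be read from cells. Draw structures at random from each vial, regardless of redness, section their centres, and apply 0.05% toluidine blue at pH 4.4. A positive structure has enlarged central cells filled with dark purple material. A negative one shows only smaller, internally unstained cells across several sections, however dark the walls. Decayed material is unscorable. For each plant, calculate:

Infected nodules = all structures × positive sampled structures / scorable sampled structures.

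Calibrate the stain on inoculated solvent plants and uninoculated hormone plants, keeping uninoculated solvent plants as a contamination check. Pink pseudonodules are only sparsely documented, so these references also show how the local cultivar behaves. Redness is usable only where references and sections confirm that it follows infection.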